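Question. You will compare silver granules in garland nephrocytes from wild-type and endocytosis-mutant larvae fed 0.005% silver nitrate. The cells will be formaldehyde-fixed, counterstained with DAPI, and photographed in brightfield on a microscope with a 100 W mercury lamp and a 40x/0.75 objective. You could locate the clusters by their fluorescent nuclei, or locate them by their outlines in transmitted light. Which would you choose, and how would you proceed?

Model answer. One of these searches shines energetic light on the material whose colour is to be recorded. If illumination can change that material, looking for a specimen becomes a treatment, and its dose depends on how long the search takes.

Here the material is the silver inclusions. Unexposed, they can be yellowish and indistinct, whereas UV makes them permanently brown, probably by producing metallic silver. A cluster inspected at length under DAPI excitation will tend to look richer in silver than one glimpsed briefly. Lingering over mutants could shrink the true difference, and lingering over controls could inflate it. Withholding UV altogether also fails, since faint control granules understate normal uptake.

I would locate and focus the cells in transmitted light, and then apply UV on purpose. With the lamp warm and the 40x objective in place, I would open the shutter through the DAPI cube for a timed 10 seconds, having checked on a spare control that longer exposure adds no darkening. Every cluster in both genotypes would receive this dose, however empty it appeared, with the same attenuation and field diaphragm and no overlap between exposures. I would then return to brightfield and photograph at settings chosen on an exposed wild-type cluster.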